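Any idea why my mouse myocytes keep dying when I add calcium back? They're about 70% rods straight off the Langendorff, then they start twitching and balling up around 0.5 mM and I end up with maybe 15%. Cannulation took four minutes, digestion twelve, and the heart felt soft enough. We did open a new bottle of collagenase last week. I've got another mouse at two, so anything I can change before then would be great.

My best bet is overdigestion by the new collagenase. Lots vary considerably, and cells with damaged membranes can look fine until calcium returns. Ischemia during cannulation comes next, followed by adding calcium too quickly. For two o'clock, I'd do this:

1. Use the old bottle if any remains, as that's the quickest test. Otherwise, match the old units per mL and stop at about nine minutes, or as soon as the heart turns pale and slightly spongy. Matching units won't match the other proteases.
2. Aim to cannulate within two to three minutes, trimming in ice-cold buffer. Give heparin beforehand if your protocol allows, clear all bubbles and check for 36 to 37 °C at the cannula.
3. Stop digestion with 5 to 10% serum, triturate gently with a wide-bore pipette and let the cells settle by gravity.
4. Restore calcium at room temperature through 0.05, 0.1, 0.2, 0.5 and 1 mM, allowing five minutes each.
5. Put half the cells in 10 mM BDM during reintroduction as insurance against hypercontracture. Wash it out thoroughly before recording.

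Fewer cells with better survival would point to overdigestion, so titrate the new lot from there. If they still die, make fresh buffers, check the pH and keep the initial calcium-free perfusion to about four minutes. If that fails, request samples of other lots.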